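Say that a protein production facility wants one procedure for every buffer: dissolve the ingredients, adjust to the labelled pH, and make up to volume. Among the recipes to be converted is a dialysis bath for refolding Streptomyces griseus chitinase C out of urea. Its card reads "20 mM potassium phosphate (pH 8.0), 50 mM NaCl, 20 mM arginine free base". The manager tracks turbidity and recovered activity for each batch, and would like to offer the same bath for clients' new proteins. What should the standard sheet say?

A card like this arises when someone sets the phosphate to pH 8, adds arginine afterwards, and writes down only the first number. The free base carries the bath to about 10–10.5, so the protein meets a pH two or more units above the label. For this chitinase, that alkalinity is part of what holds off aggregation. Apply the universal procedure and you should expect cloudy dialysis bags from an identical ingredient list.

The sheet therefore needs an order of addition and two pH boxes. For the chitinase, it should say to set the phosphate to 8.0, record it, add 3.48 g/L arginine free base, record again, and leave the bath untitrated.

Experience with that enzyme doesn't tell us how a client's protein will respond. For each new one, refold small portions in untitrated bath and in bath returned to pH 8, and compare turbidity and total activity at a common assay pH. When both fail, lower the protein concentration or screen additives. Otherwise, specify pH 8 unless the untitrated portion gives more activity.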